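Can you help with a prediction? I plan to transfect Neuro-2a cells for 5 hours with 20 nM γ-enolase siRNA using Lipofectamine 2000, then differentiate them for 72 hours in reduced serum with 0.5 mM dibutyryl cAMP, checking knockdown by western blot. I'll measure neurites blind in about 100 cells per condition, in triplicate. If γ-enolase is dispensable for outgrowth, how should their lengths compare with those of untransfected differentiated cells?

Your comparison cells are untransfected, so the knockdown cells differ by exposure to lipid and an RNA duplex as well as by loss of γ-enolase. Lipofectamine 2000 can stress cells, and stressed cells can grow shorter neurites.

To change the prediction substantially, that stress would have to persist through most of differentiation. Neuro-2a cells generally tolerate lipid transfection well, 20 nM is a moderate siRNA concentration, and the exposure lasts only 5 hours. They then have 72 hours under a strong stimulus from reduced serum and dibutyryl cAMP. At a normal lipid dose and cell density, a few hours of early setback should make little difference to final length. Any cells killed outright will mostly detach and will not be measured.

If γ-enolase is dispensable, I would therefore expect about the same neurite lengths in both groups, with broadly overlapping distributions, even though the western blot shows a clear knockdown. Compare the means of the three replicates, since the individual cells within a culture are not independent experiments.

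Similar lengths with strong knockdown would support the conclusion that outgrowth does not need normal γ-enolase levels under these conditions. The reverse inference takes more: before attributing shorter neurites to γ-enolase, you would need a non-targeting siRNA control and a second targeting sequence. Under your stated assumption, though, expect essentially normal outgrowth.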